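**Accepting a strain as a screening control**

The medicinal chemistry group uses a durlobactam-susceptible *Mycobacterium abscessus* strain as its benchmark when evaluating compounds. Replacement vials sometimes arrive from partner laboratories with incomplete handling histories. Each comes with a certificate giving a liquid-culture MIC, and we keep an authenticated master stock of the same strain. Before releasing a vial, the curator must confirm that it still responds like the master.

1. Base acceptance on agar dilution. A stock lacking PonA1 could pass a broth check within twofold despite an agar MIC over sixteen times too high.
2. Prepare a 48-well 7H10 plate with durlobactam at 0, 1, 2, 4, 8, 16, 32, 64 and 128 mg/L. The zero wells establish viability.
3. Deposit 15 µL per well of vial, master and type-strain cultures at OD600 0.05, because unequal inocula distort comparisons.
4. Hold at 37 °C for five days, then note the lowest concentration showing no growth. Use a locally validated temperature and haze rule so that curators agree. The type strain should fall near 8 mg/L.
5. Divide the vial's MIC by the master's. Reject it if independent tests give at least four, a working limit chosen to exceed normal scatter.
6. Sequence rejected stocks to distinguish a mix-up from a mutation. Intact *ponA1* does not restore acceptance, as resistance has other causes.

This behavior is documented in only one genetic background, so record both MICs for ours. It does not invalidate broth checks of other drugs.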